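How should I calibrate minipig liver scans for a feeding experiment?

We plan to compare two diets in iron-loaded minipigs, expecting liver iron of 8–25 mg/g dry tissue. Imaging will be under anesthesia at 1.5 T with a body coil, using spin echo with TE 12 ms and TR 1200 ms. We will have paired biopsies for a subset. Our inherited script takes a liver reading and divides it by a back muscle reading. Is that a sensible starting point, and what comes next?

Dividing liver by muscle is the standard way to remove arbitrary image scaling, and its flaw is that it sometimes sacrifices precision. On one 1.5 T scanner, and possibly others, minipig liver signal alone fits biopsy better when TE is 12 ms, TR is 300–1000 ms and iron is at most 34 mg/g.

Your animals, echo time and iron range match that description, but your TR is 1200 ms. At that repetition time the ratio gives a slightly better fit, even at your fairly low iron levels. Your script is doing the right thing, and the rest goes as follows.

1. Keep the same timing for both diet groups and for every visit, so that one calibration serves them all.
2. Find a slice with a good view of liver and paraspinal muscle. Put a 10 × 10 mm box in an even-looking area of each, steering clear of blood vessels and artifacts.
3. Give the script the two mean intensities, so that it returns r = liver/muscle. Both must come from the same image for the scale to cancel.
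4. Using the biopsied pigs, fit the straight line ln(iron) = a + br. Include animals from both diets and both ends of the iron range.
5. See how well it predicts by dropping each pig in turn, with all its scans, and estimating its iron from a line fitted to the others.
6. Convert all scans to mg/g dry tissue with exp(a + br).

When choosing group sizes, allow for single estimates missing the biopsy value by something like 30%. Treat the pig as the experimental unit, however many scans it has. Then leave the division in your script and compare the diets on the ratio-based estimates.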